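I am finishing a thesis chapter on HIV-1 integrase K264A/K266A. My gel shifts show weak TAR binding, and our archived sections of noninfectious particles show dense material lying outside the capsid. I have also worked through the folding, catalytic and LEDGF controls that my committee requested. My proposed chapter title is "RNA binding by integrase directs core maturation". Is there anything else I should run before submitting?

Yes, test binding to INI1/SMARCB1. This host protein relies on the lysines you replaced, and none of your controls reports on it. Run side-by-side Alpha assays of wild-type and mutant C-terminal domains against TAR and INI1 183–304, using subsaturating concentrations and roughly 100 mM NaCl. Subtract background and express each signal as a fraction of wild type.

Expect both interactions to weaken about equally. For this mutant, that expectation rests on the isolated domain, so confirm with a full-length pull-down. If both fall, retitle the chapter around the shared surface, because your sections cannot single out RNA.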